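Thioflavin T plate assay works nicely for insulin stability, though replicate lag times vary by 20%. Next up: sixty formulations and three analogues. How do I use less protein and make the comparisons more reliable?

Move to 384-well plates and screen in two stages. A 20% spread in lag time is normal for insulin nucleation, and four replicates give about a 10% standard error, enough to pick out twofold differences.

- Use 25 µL per well in black, clear-bottomed plates with 20 µM thioflavin T. All 180 combinations in quadruplicate take 18 mg at 1 mg/mL, plus controls and dead volume.
- Run a pilot at your current temperature and protein concentration, because smaller wells change mixing and surface effects. Then fix the plate type and shaking.
- Prepare one fresh, filtered stock per analogue, check its concentration by absorbance and add it last.
- Seal tightly, spin out bubbles, fill edge wells with buffer and randomise positions.
- Split replicates across two days, and express lag times relative to a reference formulation on every plate. Use one lag definition, and record wells that never rise as longer than the run.

Retest the best five to ten formulations per analogue in three independent runs at the intended product concentration, since dilution changes hexamer formation and can reorder the ranking. Confirm winners by measuring remaining soluble insulin by HPLC, because excipients can suppress fluorescence and amorphous aggregates can go unseen.

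If scatter still hides differences, add about 1% sonicated seeds. This tightens replicates but largely bypasses primary nucleation, so keep an unseeded comparison for your finalists.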